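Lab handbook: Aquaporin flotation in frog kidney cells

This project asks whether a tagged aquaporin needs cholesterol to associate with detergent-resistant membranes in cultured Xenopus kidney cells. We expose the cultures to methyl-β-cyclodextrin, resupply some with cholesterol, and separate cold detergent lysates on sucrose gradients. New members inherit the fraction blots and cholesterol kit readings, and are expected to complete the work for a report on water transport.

The main task is to establish which lipids the treatment removes. A mild exposure can lower phosphatidylcholine and sphingolipids and displace a protein with no visible drop in bulk cholesterol. Resupplying cholesterol may still reverse the shift. Experience differs among labs, so find out what happens in these frog cells.

1. Set up vehicle, treated, add-back and time-matched recovery cultures beside those for gradients, on at least three independent occasions. Recovery cultures reveal what returns without added cholesterol.
2. Wash and break the cells without detergent, clear the nuclei, and spin at 100,000 × g for one hour. This collects membranes without selecting for detergent resistance.
3. Assay protein and cholesterol, and blot total aquaporin and flotillin, because protein loss can resemble relocation.
4. Make chloroform and methanol extracts from every condition. Quantify phosphatidylcholine and sphingolipids by mass spectrometry, or by thin-layer chromatography with standards and linear-range densitometry. This step matters most, since the kit cannot see these losses.
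5. Convert each lipid to an amount per milligram of protein and calculate 1 − treated/vehicle. Shares of total lipid mislead because one class rises whenever another is removed.
6. Run the gradients at the same dose even if cholesterol is flat, since displacement can still occur. Divide buoyant signal by total signal for aquaporin and flotillin.
7. Compare add-back membranes with vehicle. Excess cholesterol or a lingering shortage of other lipids could mean that rescue works by compensation.
8. Credit cholesterol loss if it alone fell and add-back normalized both its level and flotation. If other lipids fell or went unmeasured, record a cyclodextrin-sensitive effect reversed by cholesterol loading.
9. Reduce cholesterol synthesis and look for the same shift, because this tests its role without extraction. Assess water transport separately, as displacement does not establish a functional consequence.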